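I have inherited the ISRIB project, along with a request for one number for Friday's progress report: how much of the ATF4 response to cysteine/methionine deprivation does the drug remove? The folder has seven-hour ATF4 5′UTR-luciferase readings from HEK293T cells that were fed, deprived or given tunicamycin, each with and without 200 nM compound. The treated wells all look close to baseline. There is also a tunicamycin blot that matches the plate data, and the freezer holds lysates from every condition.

A quick answer of "all of it" would credit the protein with a block that I have only seen in luciferase. With these amino acids missing, ISRIB can silence reporter induction and still leave ATF4 above the fed level. The tunicamycin blot shows that the drug is active, but it cannot vouch for the reporter under deprivation.

So my real job is to blot those lysates, with the tunicamycin pair alongside. First I must confirm that they were taken at seven hours. Otherwise I will collect both measurements afresh, since timing could itself create a difference.

I also need the unscaled fold induction, because cancelling a feeble rise proves little. Then I will take deprived minus deprived-with-ISRIB and divide by deprived minus fed, separately for bands and light. If a denominator is comparable to my replicate spread, I will call that estimate unreliable.

Friday's number will come from the bands, with the reporter value labeled beside it. I cannot guess it beforehand, as this discrepancy is unquantified and rests on one cell line and dose.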